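Dear student,

You could easily conclude that a yeast mutation has stripped a protein from DNA when it hasn't. Binding is mapped by attaching a DNA-cutting enzyme to the protein and dividing its signal by that of free enzyme. If the mutation boosts the free enzyme, unchanged binding appears to fall.

Similarly, some protein sensors subtract a control electrode's voltage. For unknown reasons, passing proteins can raise that voltage, so subtraction hides or exaggerates the response. Both corrections import the reference's own behaviour. Now to your plan.

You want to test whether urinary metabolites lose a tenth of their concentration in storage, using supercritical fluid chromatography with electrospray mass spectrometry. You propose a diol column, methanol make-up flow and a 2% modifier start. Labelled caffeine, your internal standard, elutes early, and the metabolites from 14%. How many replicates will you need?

That depends on your reference, which is measured under conditions the metabolites never meet. In mostly CO2, areas can be erratic despite make-up flow and steady retention, probably because the spray pulses. Unlike those two biases, this errs both ways, and could bury your storage loss.

Before counting replicates, try starting at 10%, a few points below the first metabolite. Support for that setting is preliminary, so inject spiked urine six times at each start and compare the scatter of raw areas and ratios. If caffeine joins the solvent front or still worsens precision, choose a labelled standard eluting among the metabolites. Then size the experiment using the precision you achieve.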